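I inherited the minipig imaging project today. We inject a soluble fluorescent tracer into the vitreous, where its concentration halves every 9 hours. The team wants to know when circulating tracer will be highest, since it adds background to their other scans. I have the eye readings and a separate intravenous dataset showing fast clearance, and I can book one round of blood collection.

A vitreal decay curve records when material leaves the vitreous, and it cannot tell me when that material reaches blood. There may be a holding stage in between that is almost as slow. If I ignore one, my predicted peak could be many hours early and about twice too high.

I'll therefore build two versions. In one, vitreal output, k1·A, feeds plasma immediately. In the other, it fills a transit pool B, with dB/dt = k1·A − k2·B, and plasma receives k2·B. My k1 is 0.077 per hour, so I'll try k2 values of 0.026, 0.077 and 0.23. The middle value puts the peak a little beyond 13 hours.

Support for this delay is thin and inconsistent, and some compounds peak well inside one vitreal half-life. To find out what our tracer does, I'll collect at 0.5, 1, 2, 4, 6, 9, 13, 18, 22, 27, 40 and 54 hours. Afterwards I'll freeze k1 and the intravenous rates, fit k2 to the plasma readings, and see which version follows their shape.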